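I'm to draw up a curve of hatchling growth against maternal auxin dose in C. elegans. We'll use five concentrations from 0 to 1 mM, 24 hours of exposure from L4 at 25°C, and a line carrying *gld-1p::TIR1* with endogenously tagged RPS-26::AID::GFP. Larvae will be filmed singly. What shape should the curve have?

A titration presupposes that the thing I turn is connected to the thing I want changed. If that link is missing, extra points merely draw a flat line more precisely.

My link from maternal auxin to hatchling protein is *gld-1p*, and it doesn't deliver: RPS-26 at hatching stays normal even at my top dose. The cause hasn't been established. So I expect no depletion-driven slope, which I could misread as larvae having ribosomes to spare.

Choosing the driver comes before any curve. I'll switch to homozygous *sun-1p::TIR1*, expressed in the germline and early embryo, keep the 24-hour exposure and centre the series on 250 µM. There I expect about 12% less RPS-26 and slower growth; the other doses I'll have to measure. I'll record fluorescence per area at hatching and fit growth over hours 2.5-6, before recovery during L1 hides the difference.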